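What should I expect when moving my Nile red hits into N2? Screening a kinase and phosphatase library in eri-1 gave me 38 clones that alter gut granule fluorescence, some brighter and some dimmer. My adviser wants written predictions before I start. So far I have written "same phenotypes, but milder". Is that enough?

Add a second prediction: a small number of clones may act in the opposite direction, possibly by a lot. "Milder" will describe many hits, because N2 silences less effectively and selected hits tend to be overestimates. However, shrinkage plus noise only produces sign changes near zero.

The eri-1 mutation also opens up tissues such as neurons, where a gene might counteract its intestinal role, and severe depletion need not resemble partial depletion. Pencil in a couple of reversals. The evidence for that rate is slim, and neither explanation is established.

To check, stain stage-matched animals of both strains together, with pgp-2 RNAi as a control that should dim both. Take log2 of each clone's signal over its own strain's empty-vector signal, and test two-sided. Count a reversal when one confidence interval is wholly positive and the other wholly negative, then repeat it.

For those that hold up, feed eri-1 diluted RNAi bacteria. If it now responds like N2, knockdown depth is the likely cause. If not, compare gut-only with neuron-only RNAi.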